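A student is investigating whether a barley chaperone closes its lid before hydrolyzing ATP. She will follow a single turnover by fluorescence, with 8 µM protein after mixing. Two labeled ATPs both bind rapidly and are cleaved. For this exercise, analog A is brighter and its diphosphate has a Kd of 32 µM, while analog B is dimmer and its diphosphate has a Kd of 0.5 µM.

1. How much of each product stays bound?

Using [E]/([E] + Kd), she should expect 20% for A and 94% for B.

2. Which analog should she use?

She should use B. Despite A's brightness, most of its product escapes and loses enhancement, potentially wiping out a small increase from lid closure.

3. Would equal fluorescence and cleavage rates show that the signal reports cleavage?

No, because slow closure would impose its rate on cleavage. She should try ATPγS with B's label. A slow phase remaining without appreciable hydrolysis supports closure coming first.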